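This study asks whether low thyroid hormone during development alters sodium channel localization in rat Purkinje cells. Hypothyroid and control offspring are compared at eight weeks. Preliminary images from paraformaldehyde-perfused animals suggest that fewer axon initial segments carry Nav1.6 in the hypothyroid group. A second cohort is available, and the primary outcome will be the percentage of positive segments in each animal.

**Status of preliminary data.** We will claim neither loss nor reduced abundance from the existing images. Paraformaldehyde or a weak antibody can produce false negatives unevenly across groups, and the resulting deficit can vanish on restaining.

**Confirmation.** The second cohort will receive PBS followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, with overnight postfixation. We will pilot Nav1.6 antibodies and dilutions on controls. Because support for this procedure is limited to mice, comparisons will begin only once control rats show nearly complete labeling.

**Scoring.** A blinded observer will identify segments by the Kv1.2-positive basket cell pinceau enclosing them, since dense granule layer ankyrin-G makes assignment uncertain. Hypothyroidism disturbs cerebellar development, so we will first verify pinceaux in both groups. Each rat's outcome will be 100 × Nav1.6-positive segments / Kv1.2-identified segments.

**Interpretation.** A persisting deficit will support altered localization. If both groups approach complete labeling, we will attribute the preliminary difference to probable detection failure. Equal percentages will leave channel quantity unresolved, and function will be tested by recording.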